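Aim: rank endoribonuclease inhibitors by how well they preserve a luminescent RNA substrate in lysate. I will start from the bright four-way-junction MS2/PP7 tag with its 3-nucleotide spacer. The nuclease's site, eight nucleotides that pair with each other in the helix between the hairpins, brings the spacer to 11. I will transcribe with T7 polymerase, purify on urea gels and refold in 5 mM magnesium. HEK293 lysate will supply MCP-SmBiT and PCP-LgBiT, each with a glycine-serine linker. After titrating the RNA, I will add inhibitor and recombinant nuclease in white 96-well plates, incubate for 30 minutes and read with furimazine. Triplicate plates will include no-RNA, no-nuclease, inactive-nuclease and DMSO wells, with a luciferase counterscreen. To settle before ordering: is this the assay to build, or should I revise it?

For this assay to rank inhibitors, intact RNA must be bright and cut RNA must be dim. Gel purification should remove truncated transcripts, and magnesium refolding should favour the junction. Excess RNA could separate the two fusion proteins onto different molecules, but the titration covers that. No-nuclease and inactive-nuclease wells account for background losses in lysate and binding without cleavage, while the counterscreen addresses luciferase inhibition.

I am less comfortable assuming that the intact substrate stays bright. The junction holds the hairpins so that SmBiT and LgBiT can meet. Eight nucleotides pairing with each other add about four base pairs, which I roughly estimate as one nanometre of length and 130 degrees of twist. That could swing the two proteins away from each other. Glycine-serine linkers might absorb the extra distance, but I would not count on them to undo the rotation. Titrating RNA cannot repair that geometry, and the controls would reveal a poor signal only after the order.

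Next I consider what cleavage produces. A nick within a folded junction may leave the fragments held together by the remaining base pairs, still carrying both proteins and emitting light. Cut RNA would then be counted as preserved. Pairing could also hide the site from a nuclease that prefers single strands, although I cannot judge that without knowing the enzyme. Either problem would narrow the range available for ranking.

I would revise the substrate before committing to plates. I am fairly confident that the added twist is a real risk, though unsure how much light it would cost. First, order a small spacer series containing the site, including a version with roughly one full added turn, about eleven base pairs, and compare brightness against the original tag and your proposed design. Second, digest the bright candidates in lysate and compare light loss with cleavage on a denaturing gel. Build the assay on a construct that starts bright and dims in step with cutting.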